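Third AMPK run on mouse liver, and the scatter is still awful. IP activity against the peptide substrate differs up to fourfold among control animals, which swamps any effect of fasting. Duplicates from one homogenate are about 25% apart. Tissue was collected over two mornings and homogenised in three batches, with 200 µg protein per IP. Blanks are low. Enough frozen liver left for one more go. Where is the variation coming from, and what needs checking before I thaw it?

My best bet is the collection. Liver AMPK activates within seconds of ischaemia, so small differences in time to freezing can swamp fasting. Your 25% duplicate error needs fixing too, but cannot explain a fourfold spread.

Before thawing anything, plot the existing activities by morning, kill order and homogenisation batch. Then blot any leftover lysate for pThr172, total AMPK and phospho-ACC. The suspects, in order, are these:

1. Collection varied. Suspect this if the same animals are high in independent homogenates, with matching pThr172 and phospho-ACC. Check the records for freezing delay, anaesthetic and time of day. Reassaying cannot repair this.

2. Homogenisation varied. If activity follows batch, process everything in one session with the groups interleaved. Powder the liver under liquid nitrogen and homogenise it straight from frozen in ten volumes of cold buffer containing 1% Triton, 50 mM NaF, 5 mM pyrophosphate, 1 mM EDTA and protease inhibitors. Avoid the fat layer after spinning, as it distorts protein measurements.

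3. IP recovery varied. Bead loss probably explains the duplicates, and matters more if activity scatters while pThr172 is steady. Dispense antibody-bound beads from one well-mixed slurry with a cut tip, bulk them up to 15 to 20 µl with plain beads, and shake during the reaction.

Rehearse on spare lysate until replicates agree within 10 to 15%, and check that activity is proportional across 50, 100 and 200 µg. Then run triplicates with a pooled reference, keeping some powder frozen.

If the evidence points to collection, save the remaining liver and put the effort into a new cohort. Freeze-clamp in situ under identical anaesthesia at a fixed time of day, alternating fed and fasted animals. The fasting effect can be modest even then, so include a deliberately ischaemic piece as a positive control.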